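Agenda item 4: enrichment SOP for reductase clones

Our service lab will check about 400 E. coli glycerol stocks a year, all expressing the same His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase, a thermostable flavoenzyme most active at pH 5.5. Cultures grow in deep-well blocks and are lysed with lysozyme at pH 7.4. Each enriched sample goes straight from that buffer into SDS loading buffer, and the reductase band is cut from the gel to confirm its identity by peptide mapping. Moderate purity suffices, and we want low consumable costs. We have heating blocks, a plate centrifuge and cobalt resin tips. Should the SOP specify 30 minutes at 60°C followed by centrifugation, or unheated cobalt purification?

Start with what the lab will actually record, which is a set of peptide masses from a gel band. To get those, enough reductase must reach the gel, with its sequence intact and without too much other protein at the same position. It does not have to be active, because the loading buffer will unfold it anyway.

Heating works by making many E. coli proteins unfold and clump, so that centrifugation removes them. The method would fail if the reductase clumped too. Sulfolobus acidocaldarius grows at around 75 to 80°C, so 60°C leaves a comfortable margin for this thermostable enzyme. The lysis pH might catch your eye, but pH 5.5 describes where catalysis is fastest, which is different from where the protein stays folded and soluble. The inside of this organism is much nearer neutral than its surroundings, and nothing here suggests precipitation at pH 7.4. Losing some flavin would matter in an activity assay, but would not alter the peptides.

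Next, consider what else remains in the supernatant. Lysozyme, at about 14 kDa, runs far below a reductase of roughly 50 kDa. Some host proteins will survive and may share the band, but peptide mapping tolerates modest contamination when an overexpressed protein dominates. Half an hour at this temperature should also cause too little chemical damage or proteolysis to prevent identification.

Cobalt would give a cleaner sample, but the gel already supplies a second separation. You would be buying tips and adding binding, washing and elution steps for 400 samples a year to gain purity you do not need. Because every stock expresses the same protein, one heat treatment should suit them all.

Specify 30 minutes at 60°C followed by centrifugation, and take the supernatant into SDS loading buffer. I am confident this will give adequate material for identification at the lower cost.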